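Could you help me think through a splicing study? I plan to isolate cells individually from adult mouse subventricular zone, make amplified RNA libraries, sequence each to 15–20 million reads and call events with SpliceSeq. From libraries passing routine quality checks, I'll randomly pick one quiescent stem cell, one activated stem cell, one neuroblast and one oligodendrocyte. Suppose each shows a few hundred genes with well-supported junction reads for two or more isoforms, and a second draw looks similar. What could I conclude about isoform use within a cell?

You could conclude that an individual cell can contain two or more splice isoforms of the same gene at once, and that this occurs for at least a few hundred genes in cells of each type you sampled. The isoform diversity of this tissue is therefore not solely a matter of different cells each choosing one form.

The alternative to weigh is that a supposed single cell was really two, each contributing a different isoform. That can happen in an occasional library, but to explain your result it would have to affect essentially every cell you picked. With individual isolation and routine quality checks, doublets should be a small minority. Even allowing a generous rough rate of 10%, the chance that all four picks are doublets is about one in ten thousand, and a similar second draw makes that explanation far less likely still. One unnoticed doublet would leave the finding intact in the other cells.

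The junction reads are also the right evidence, because they directly show alternative ways of joining exons, and 15–20 million reads is ample depth for one cell. Incomplete capture and uneven amplification distort isoform ratios and tend to lose the rarer form, so your count is likely to be an underestimate, and genes showing only one isoform may have others. What the data support is that isoforms coexist within single cells, from quiescent and activated stem cells to neuroblasts and oligodendrocytes.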